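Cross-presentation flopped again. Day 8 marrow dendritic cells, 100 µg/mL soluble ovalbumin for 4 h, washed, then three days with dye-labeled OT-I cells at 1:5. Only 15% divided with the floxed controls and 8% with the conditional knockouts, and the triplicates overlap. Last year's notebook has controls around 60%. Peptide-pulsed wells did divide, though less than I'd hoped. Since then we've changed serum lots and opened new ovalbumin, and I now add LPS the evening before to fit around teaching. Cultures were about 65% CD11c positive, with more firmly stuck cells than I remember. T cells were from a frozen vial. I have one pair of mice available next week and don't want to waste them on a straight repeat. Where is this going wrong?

The overnight LPS is my main suspect. Matured dendritic cells largely shut down macropinocytosis, so they take up little soluble ovalbumin, while peptide bypasses uptake. Give the ovalbumin first, or together with LPS. To fit around teaching, add ovalbumin and 10 to 100 ng/mL LPS together in the evening, then wash and add T cells in the morning.

The weak peptide response suggests a second problem, probably the frozen T cells. Use fresh OT-I cells if possible. Otherwise, rest them for a few hours after thawing, look for over 80% viability, and keep CFSE to 1 to 2 µM.

Next comes the serum. Although 65% CD11c is reasonable, more stuck cells suggests a drift toward macrophages. Use the old lot or one that works for a neighbor, add fresh GM-CSF, and harvest only loosely adherent cells. The ovalbumin is last on my list, though lots differ in endotoxin, aggregates and free peptide.

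Before using the pair, test a T cell vial with anti-CD3 and anti-CD28. Poor division at three days implicates the T cells or their medium. If you have spare dendritic cells, 30 minutes with fluorescent ovalbumin or dextran, against an on-ice control, will show whether overnight LPS has cut uptake.

Next week, freeze half of each marrow in 90% serum and 10% DMSO so you get another attempt. Grow the rest in two sera if available, and compare LPS beforehand with LPS alongside ovalbumin at 100, 300 and 1,000 µg/mL. Include no-antigen wells and peptide from 1 pM to 1 nM. Rescue by timing alone implicates LPS, while weak peptide responses in just one serum implicate that lot. If peptide works well but protein still fails, borrow proven ovalbumin or use ovalbumin-coated beads, which cross-present much more efficiently, though through a phagocytic route.

I wouldn't interpret 15% versus 8% yet. Compare genotypes at a nonsaturating dose once controls recover, then confirm with more mice.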